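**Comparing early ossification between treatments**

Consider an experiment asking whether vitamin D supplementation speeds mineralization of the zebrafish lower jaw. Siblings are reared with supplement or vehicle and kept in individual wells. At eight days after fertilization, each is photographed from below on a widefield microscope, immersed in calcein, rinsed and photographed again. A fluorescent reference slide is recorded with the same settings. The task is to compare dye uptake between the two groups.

Before outlining a jaw, ask whether anything over the bone also holds dye. From about four weeks of age, zebrafish carry breeding tubercles there, and their dead keratinized caps stain with calcein. That signal vanishes within a day of shedding and returns 7–14 days later, so in older fish it must be excluded by depth or position. These animals are eight days old and have yet to form tubercles. An ordinary widefield outline is appropriate, and the analysis runs as follows.

1. Confirm that exposure, gain and illumination were constant, and that the jaw is in focus and unsaturated. Reject tilted views by a rule chosen beforehand.
2. Conceal the treatment labels. Outline the mineralized jaw elements in each stained image, using the same anatomical landmarks throughout. This step deserves the most care, because larval bones are thin and a loose outline dilutes their mean with dark pixels.
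3. Transfer the outline to the same larva's unstained image, aligning it by the shape of the head.
4. In both images, measure a nearby background region that avoids other bones and any glow from dye in the gut.
5. Calculate F = (mean bone − mean background) / mean reference. Dividing by the reference compensates for changes in lamp output.
6. Subtract prestaining F from poststaining F to remove the contribution of autofluorescence.
7. Compare the groups using one uptake value per larva, and report the difference with a confidence interval. Report body length too, since more advanced larvae generally have more bone.

Higher values in the supplemented group can be read as greater calcein uptake by the developing jaw skeleton. The existing photographs are sufficient for this comparison, with no need for optical sectioning or an epidermal mask.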